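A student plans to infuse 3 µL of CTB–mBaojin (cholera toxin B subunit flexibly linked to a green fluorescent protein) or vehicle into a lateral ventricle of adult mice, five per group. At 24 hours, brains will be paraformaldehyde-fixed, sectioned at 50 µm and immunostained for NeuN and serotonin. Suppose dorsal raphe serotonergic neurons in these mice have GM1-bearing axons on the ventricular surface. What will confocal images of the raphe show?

The route to the raphe is fairly direct. Tracer in the ventricular fluid can bind GM1 on the exposed serotonergic axons, enter them and travel back to their cell bodies. Those lie only millimetres away, so 24 hours should allow detectable accumulation.

I did wonder whether the fluorescent protein, which is larger than a CTB monomer, could change which neurons are labelled. It would have to disrupt pentamer assembly or obstruct most GM1 sites, and a flexible linker makes that unlikely. Multivalent binding tolerates some loss of affinity, and once inside, the tracer travels in vesicles whose movement depends little on cargo size. A modest change in brightness or tissue penetration is more plausible than a change in cell selectivity.

You should see green, often punctate, cytoplasmic labelling in dorsal raphe cell bodies and proximal dendrites, near the midline below the aqueduct. Many, probably most, of these cells should stain for serotonin, with NeuN supporting their neuronal identity. Only a subset of serotonergic neurons will be green, since labelling depends on having axons that reach the ventricles. The aqueduct lining may also fluoresce. Vehicle brains should show normal immunostaining with only background in the green channel.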